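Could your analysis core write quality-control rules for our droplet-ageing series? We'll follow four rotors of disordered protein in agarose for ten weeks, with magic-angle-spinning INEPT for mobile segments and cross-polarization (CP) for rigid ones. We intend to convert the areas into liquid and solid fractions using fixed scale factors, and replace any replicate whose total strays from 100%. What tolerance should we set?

Your rule compares time points as though only abundance fed the measurement. When another contributing trait differs too, its effect is misread as abundance. Geneticists make a related error when they attribute disease genes' network connections to disease, although the genes' ordinary functions explain part of the pattern.

Here that trait is mobility, which raises INEPT signal per chain. Sound replicates could exceed 100% and be discarded. In ageing droplets, INEPT can climb and its lines narrow with solid already accumulated, probably from faster tumbling in the remaining liquid.

We would drop the sum rule and fit two independent curves. Allow CP to be present within hours, and INEPT to dip and then rise, even past the CP plateau. Other groups' results are mixed, so check for this shape in your own rotors, allowing roughly 10% between sessions. Record linewidths and transverse relaxation throughout, and if INEPT rises, check parallel samples for proteolysis or dissolution before rejecting anything.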